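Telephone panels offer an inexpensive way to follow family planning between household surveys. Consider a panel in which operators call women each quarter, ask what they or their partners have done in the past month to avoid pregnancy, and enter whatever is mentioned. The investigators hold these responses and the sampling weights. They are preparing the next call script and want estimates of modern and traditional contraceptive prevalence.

Add a description and a yes-or-no question for every method the respondent has not volunteered, including implants and injectables. Ask everyone, even those who denied use or already named something, and keep the same reference month. An open question depends on what comes to mind, by telephone as in person. Prompting only for traditional methods would leave substantial modern use hidden, since implant and injectable reports can double in some settings.

Store spontaneous and prompted answers separately, and define traditional methods beforehand as withdrawal and periodic abstinence. At each stage, calculate the weighted shares using modern methods only (M), traditional methods only (T), and both (C). The modern gain is ΔM + ΔC. The traditional gain is ΔT under most-effective-method coding and ΔT + ΔC under any-use coding. Report both in percentage points. Expect the modern gain to lead under the first rule, while under the second either may lead.

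Evidence is mixed, and prompts may invite overreporting. Pilot the script, and check large gains by comparing operators and requesting insertion or injection dates.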